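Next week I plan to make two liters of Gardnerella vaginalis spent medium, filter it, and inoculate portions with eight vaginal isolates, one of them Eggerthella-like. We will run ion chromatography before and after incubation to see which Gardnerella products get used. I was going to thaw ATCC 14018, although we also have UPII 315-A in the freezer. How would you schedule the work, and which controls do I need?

Thaw UPII 315-A. It shares the usual Gardnerella ability to secrete formate, which your Eggerthella-like isolate may well consume. ATCC 14018 makes none that can be detected, probably because a premature stop interrupts its pyruvate formate-lyase gene. Although it is the type strain, its filtrate would give you a false negative. A donor has to qualify on function first.

Spend the first week checking your stock. Confirm its identity and look for complete reading frames for pyruvate formate-lyase, its activating enzyme and the enzymes for your other acids. Assay three small anaerobic cultures at about 48 hours against uninoculated broth. If formate is low, try roughly 10 and 100 mM pyruvate, watching for growth inhibition. Make the two liters only after you see secretion.

In the second week, incubate the recipients beside mock-inoculated filtrate, giving slow growers about five days, and compare formate and pH. Make sure some recipients encode formate dehydrogenase, as you should expect most vaginal isolates to leave formate untouched.

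Finally, test any consumer for a growth benefit by viable counts with and without 20 mM formate.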